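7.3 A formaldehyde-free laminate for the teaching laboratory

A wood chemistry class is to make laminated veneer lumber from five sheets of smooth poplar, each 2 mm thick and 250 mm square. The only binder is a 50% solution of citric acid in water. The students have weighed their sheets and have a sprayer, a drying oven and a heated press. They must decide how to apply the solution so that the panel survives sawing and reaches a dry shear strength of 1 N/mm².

Customary gluing practice wets both mating surfaces, but with citric acid alone this can cause severe delamination. Make each joint from one coated face and one bare face. Spray 134 g/m², here 8.4 g, onto the tops of the lower four sheets only. Dry for six hours at 60 °C, stack with parallel grain, and press at 180 °C using 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. The acid esterifies the wood's own polymers, so close contact matters. A second coating may hinder that contact, although this explanation is untested.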